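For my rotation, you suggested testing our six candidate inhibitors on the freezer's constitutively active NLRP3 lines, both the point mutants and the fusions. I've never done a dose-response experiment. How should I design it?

I'd run eight concentrations of each compound in threefold steps, from 30 µM to about 14 nM. Add them before NLRP3 is induced, because inhibitors can't undo cell death. I'm assuming the lines are doxycycline-inducible. If not, wash, add compound and measure fresh release.

1. Pilot one mutant and one fusion, seeding about 40,000 cells per well in 96-well plates. Sample 4–24 hours after induction and choose the earliest clear signal.
2. Make serial dilutions in DMSO, then dilute into medium so every well gets the same DMSO, ideally 0.3% or less. Use triplicates and fill edge wells with PBS.
3. Include uninduced, vehicle and MCC950 controls on every plate, plus 20 µM VX-765 to show the signal can be blocked. Some mutants resist MCC950. Fusions that cluster NLRP3 can too, even with early dosing, probably because clustering loosens the closed conformation it binds. For those, add 2.5 µM oridonin or 6 µM CY-09 as an NLRP3 inhibitor control.
4. Measure IL-1β, priming macrophages with 100 ng/mL LPS for about three hours. Check TNF and the viability of uninduced cells, since impaired priming and toxicity both mimic inhibition.
5. Normalize to each line's vehicle control, fit a four-parameter logistic curve and repeat on three days. Report IC50 and maximum inhibition, or "above 30 µM" for inactive compounds.

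Run wild-type NLRP3 with nigericin alongside, to distinguish a resistant construct from a weak compound. A good candidate that works like MCC950 may fail on the clustered fusions too. If you have many lines, screen at 1 and 10 µM first and save full curves for the hits.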